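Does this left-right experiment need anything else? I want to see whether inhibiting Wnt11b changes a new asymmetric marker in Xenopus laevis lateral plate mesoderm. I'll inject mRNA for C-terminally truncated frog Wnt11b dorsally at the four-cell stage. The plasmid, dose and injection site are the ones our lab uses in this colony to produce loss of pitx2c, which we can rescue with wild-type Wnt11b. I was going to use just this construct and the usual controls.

Your single construct is enough. Comparing several endpoints matters when you make a truncation from another species' Wnt or interpret a new truncating variant, because an aligned stop can give a scarce, weakly inhibitory protein. You are using an unchanged reagent that already gives a rescuable inhibitory phenotype in the same animals under the same conditions. Go ahead as usual.

1. Confirm the plasmid's identity, linearize it and transcribe capped mRNA. Check concentration and integrity so that your usual dose means what it normally does.

2. Divide each clutch into uninjected, control-injected, inhibitor, full-length and rescue groups. Use your established doses, including the rescue dose, since too much wild-type ligand causes defects of its own.

3. Inject dorsally at the four-cell stage with a lineage tracer. Exclude mistargeted embryos by the same rule in all injected groups.

4. Raise the siblings together and fix them at matched stages. Record deaths and gastrulation defects, but do not treat those as proof of inhibition, because excess active ligand also disrupts gastrulation.

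5. Stain part of each group for pitx2c and record left, right, bilateral or absent expression. Expect more absent expression with the inhibitor and mainly bilateral expression among embryos affected by full-length ligand. This confirms that the day's injections worked.

6. Score your new marker in the same four categories, blind to treatment. Note badly malformed embryos separately, since missing tissue can look like lost expression.

7. Use the pilot rates for that marker to set embryo numbers, and repeat with independent clutches. Compare category frequencies while accounting for clutch.

If the marker changes with the inhibitor and returns toward normal with rescue, you have good support for placing it downstream of Wnt11 signaling, although the effect may be indirect.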